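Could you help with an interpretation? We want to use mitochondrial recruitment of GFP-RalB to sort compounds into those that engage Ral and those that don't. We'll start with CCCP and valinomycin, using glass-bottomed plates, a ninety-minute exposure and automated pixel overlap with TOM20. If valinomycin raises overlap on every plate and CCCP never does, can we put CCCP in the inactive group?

Your sorting rule recognizes just one form of the response, the form in which two signals end up superimposed. When a label depends on more than the process being studied, genuine cases get filed under the wrong heading, and replication only repeats the mistake. Yeast geneticists meet this when colonies repair a reporter gene correctly yet, for unknown reasons, fail to grow on selective plates. The plates suggest a different repair pathway until someone reads the DNA.

Overlap is your selective plate, and a compound that brings RalB close without superimposing it would be wrongly called inactive. Valinomycin can't vouch for the other compounds, because the geometry happens to depend on the drug. Ral tends to form rings around mitochondria after valinomycin, but adjacent puncta after CCCP, which overlap can miss entirely.

So leave CCCP unassigned, and inspect intensity profiles across mitochondria for each compound. If any give offset peaks, rescore every condition with a proximity index, fixing its window size on separate pilot controls. Avoid dividing by a background ring, where recruited puncta could reverse the sign. Report no detectable relocalization only when proximity is also unchanged and the compound has demonstrably depolarized the mitochondria.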